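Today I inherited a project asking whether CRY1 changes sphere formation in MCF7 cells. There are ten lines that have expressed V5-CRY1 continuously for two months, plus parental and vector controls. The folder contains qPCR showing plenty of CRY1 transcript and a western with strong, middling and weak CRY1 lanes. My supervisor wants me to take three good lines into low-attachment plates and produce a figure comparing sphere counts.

The counts will only answer the question if CRY1 is more active in the lines I choose. Can I get that from the darkest lanes? I cannot, because sustained CRY1 shuts down CLOCK-BMAL1, which drives the cell's own CRY1 gene and the genes for its protective PER partners. Even a transcript excess above tenfold can coexist with less protein than parental and stronger repression. I must not use total protein even to shorten the list.

First I need a V5 blot of all ten. Any full-length band, however weak, earns a place in the next round. I will also probe equal loads for CRY1 itself, with exposures suited to weak signals, and quantify the slower tagged band, the endogenous band and their total. A fading endogenous band would hint that feedback is operating.

The deciding measurement is DBP mRNA in every V5-positive line. I will calculate 2^(−ΔΔCt) against parental and vector cells, normalizing to something like TBP once I know it is steady. GAPDH is unsuitable because CRY can repress glycolysis. Replicate control cultures will tell me how large a drop is believable. I will then blot for PER1 and PER2, which should go down, and BMAL1, which should go up. The three independent lines with the most reproducible repression and the best fit go forward, and I will fix that choice before seeing any spheres.

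Suspension alone can lower CRY1, so sphere lysates must be compared with control spheres, and monolayers with monolayers. For weak lanes, I will recheck the transcript at the current passage and consider whether V5 interferes with antibody binding.

Low protein is thinly documented and could reflect clonal variation, so I will see whether it recurs across my lines without demanding it. The figure will relate sphere formation to CRY1 activity.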